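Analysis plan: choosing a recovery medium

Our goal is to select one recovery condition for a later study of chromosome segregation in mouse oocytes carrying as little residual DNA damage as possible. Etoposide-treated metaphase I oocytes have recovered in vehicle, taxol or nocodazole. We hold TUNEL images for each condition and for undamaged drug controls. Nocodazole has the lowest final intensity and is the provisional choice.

Selection by TUNEL alone could send heavily damaged oocytes into the segregation study. Bivalents become disorganised when damage is followed by recovery without microtubules, so we will treat the nocodazole value as probable under-labelling. Undamaged drug controls cannot reveal this combined effect.

We will first score cruciform bivalents in every recovered group. We will then rank conditions by comet assay, which avoids dependence on enzyme access, using (recovered − undamaged)/(freshly damaged − undamaged). Nocodazole will be chosen only if comets confirm that it leaves the least damage.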